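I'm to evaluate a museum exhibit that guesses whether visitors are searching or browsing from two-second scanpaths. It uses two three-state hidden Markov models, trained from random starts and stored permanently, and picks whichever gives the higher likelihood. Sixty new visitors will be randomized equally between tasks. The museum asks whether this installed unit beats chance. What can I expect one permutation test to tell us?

One random fit followed by one test makes me pause. A test that holds the fit constant says nothing about the other fits that might have arisen. In scanpath classification, a different seed can turn significance into nonsignificance, so a claim about the method needs the whole analysis repeated and reported across seeds.

This unit may well have had a lucky or unlucky seed. But its models are stored for good, and the question concerns exactly those models. Whatever the seed did is part of the performance I'm measuring, and the new visitors had no role in choosing it. Refitting would evaluate exhibits that nobody will use.

I expect about 50% if the unit is uninformative, and a valid test either way. I'll score the visitors once, shuffle their task labels about 2,000 times, and report the unit's accuracy and p-value.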